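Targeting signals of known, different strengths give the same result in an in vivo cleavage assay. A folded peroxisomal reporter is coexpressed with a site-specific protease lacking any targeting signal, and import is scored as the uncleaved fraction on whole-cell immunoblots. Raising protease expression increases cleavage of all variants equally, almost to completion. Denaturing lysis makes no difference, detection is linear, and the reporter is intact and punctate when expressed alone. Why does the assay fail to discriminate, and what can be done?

Most likely the protease is reaching the matrix, so import no longer protects the reporter. Peroxisomes import folded proteins and complexes, and a protease with no signal can probably ride in on its substrate. Even a little could then cut the accumulated pool, hiding differences in import rate. Your controls already argue against cleavage during lysis, blot saturation and reporter instability.

The next possibility is that cytosolic cleavage simply outruns import. That fits less well if the variants remain identical at intermediate cleavage, where simple competition should separate them. A third is that overexpressed reporter saturates import, leaving every variant waiting in the cytosol at a shared bottleneck, although clean puncta make this less likely.

I'd first score where the fragment lacking the signal ends up. Cleavage before import strands it in the cytosol, whereas cleavage afterwards leaves it in peroxisomes. Use a monomeric reporter ordered RFP, cleavage site, YFP, signal. Hold its expression constant, titrate protease from zero, and compare variants by confocal microscopy at a shared level where both RFP pools are measurable. YFP marks the peroxisomes, and a higher background-corrected ratio of peroxisomal to cytosolic RFP indicates faster import.

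To establish the cause, prepare fresh organelles from coexpressing cells in isotonic buffer and treat with proteinase K, with and without Triton. Blot for the site-specific protease, the fragment, and matrix and cytosolic markers. Protease that is protected until detergent is added is the key evidence for entry. A protected fragment supports this but is insufficient alone, because it could have entered bound to an uncut subunit. If both are exclusively cytosolic, look to kinetics or saturation.

If the protease gets in and you need blots, anchor it to the cytosolic face of the ER or plasma membrane, and check its C terminus for an accidental PTS1. Simply making it bigger is unreliable, given the cargo peroxisomes accept. If cleavage is too fast, lower protease expression or use a poorer site, aiming for about half cleavage of a middling signal. For saturation, reduce reporter expression.

Validate the revised assay with strong, weak and absent signals, plus an uncleavable reporter. For blots, also let the reporter import, shut off its synthesis and then induce the protease, which should leave that pool intact, although this cannot exclude entry during coexpression. If the known order still does not emerge, measure import directly by photoconversion or by pulse labelling with protease protection.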